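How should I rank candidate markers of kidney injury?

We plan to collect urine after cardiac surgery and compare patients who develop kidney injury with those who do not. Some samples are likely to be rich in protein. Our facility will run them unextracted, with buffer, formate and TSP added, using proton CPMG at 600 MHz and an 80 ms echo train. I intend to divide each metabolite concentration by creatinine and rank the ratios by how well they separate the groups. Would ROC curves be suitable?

ROC curves are fine, but fix the concentrations going into them first. Protein in urine makes metabolite peaks broader and smaller, to different degrees for different compounds. If your injury group has more urinary protein, a metabolite can look depleted when its total has not changed, or a real rise can be hidden. Dividing by creatinine will not reliably cancel this, because the two signals need not lose the same fraction.

The broadening likely arises from rapid exchange on and off proteins such as albumin. Its size predicts how much signal decays during the echo train, so you can recover the totals from your own spectra.

1. Ask the facility for well-shimmed spectra of your metabolites and formate in protein-free solution, with conditions matched to the samples.
2. Calculate visible concentrations using the added formate. Avoid quantifying against TSP, whose signal drops when albumin is present.
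3. Fit the full width at half maximum, in Hz, of formate and every resolved metabolite peak.
4. For each urine, calculate S = urine formate width − standard formate width. This accounts for shimming.
5. For each peak, calculate B = urine metabolite width − S − standard metabolite width.
6. Calculate total = visible concentration × (0.567 × B + 0.9984), including for creatinine.

Expect accuracy of around 10%. The relationship holds up to factors of about 2.5 in albumin solutions, so confirm anything needing a larger factor with another assay. Do the same for badly overlapped or absent peaks, and do not enter an absent peak as zero, since a strong binder may be present yet invisible.

Above all, give each urine its own factors. A single set for the cohort would leave the protein-related differences between patients in your data. Correct first, form the creatinine ratios second, and run your ROC ranking on those.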